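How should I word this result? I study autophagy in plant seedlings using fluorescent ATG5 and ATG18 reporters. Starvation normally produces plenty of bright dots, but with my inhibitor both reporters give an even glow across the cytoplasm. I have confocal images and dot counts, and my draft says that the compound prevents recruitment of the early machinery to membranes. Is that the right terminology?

For now, write that it prevents detectable puncta. A dot appears only where clustered molecules outshine their surroundings. Protein scattered over tiny, stalled membranes can look soluble, so your wording may place the block too early.

To name the step, fractionate unstarved, starved plus vehicle, and starved plus inhibitor seedlings, treated exactly as for imaging. Grind them in cold, detergent-free sucrose buffer, clear twice at 1,600 × g for 15 minutes, save some lysate, and spin at 137,000 × g for 20 minutes. Blot lysate, supernatant and pellet for ATG12–ATG5 and ATG18, checking separation with PIP2;7 (membrane) and UGPase (soluble). Divide the treated pellet's target/PIP2;7 ratio by the vehicle pellet's ratio.

Separately, measure lipidated ATG8 at about 30 minutes on a 13% gel with 6 M urea, identifying the band by its absence from an atg5 null.

Loss from the pellet with steady totals supports impaired recruitment or retention. If the early proteins stay or accumulate while lipidation drops, the block probably follows membrane binding. If lipidation persists too, suspect an assembly defect that spares it. Aggregates also sediment, so check retention by flotation.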